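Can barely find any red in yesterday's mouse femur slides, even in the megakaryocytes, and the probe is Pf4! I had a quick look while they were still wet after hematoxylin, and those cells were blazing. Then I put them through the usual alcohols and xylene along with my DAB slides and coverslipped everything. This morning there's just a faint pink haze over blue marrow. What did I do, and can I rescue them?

The alcohols dissolved your Fast Red, which, unlike DAB, can't survive dehydration. The lost color won't come back, but your assay clearly worked.

1. Stain fresh sections under the same conditions, which is the reliable fix.
2. After hematoxylin and bluing, rinse in water, avoiding acid alcohol too.
3. Dry at 60°C for 15 to 30 minutes, dip briefly in fresh xylene, and mount in EcoMount. An aqueous mountant straight from water also works.

If the slides are irreplaceable, photograph them, soak one coverslip off in xylene, rehydrate, and try fresh red substrate. The enzyme is probably dead, so you may need to attempt rehybridization, treating any recovered signal as qualitative. Next time, give the red slides their own labeled rack.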